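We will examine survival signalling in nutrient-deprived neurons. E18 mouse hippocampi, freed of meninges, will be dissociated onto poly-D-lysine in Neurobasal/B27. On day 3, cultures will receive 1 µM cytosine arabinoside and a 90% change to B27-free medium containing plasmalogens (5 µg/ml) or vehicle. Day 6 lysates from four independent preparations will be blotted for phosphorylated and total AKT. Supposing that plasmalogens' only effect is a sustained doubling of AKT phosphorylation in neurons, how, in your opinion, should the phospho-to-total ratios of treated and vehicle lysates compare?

If these blots misled me despite clean loading and vehicle controls, I would first suspect the source of the AKT, since a lysate pools neurons with any glia. Unresponsive glia would dilute a neuronal doubling, but they would need to supply half the baseline phospho-AKT to reduce it to 1.5-fold. That seems unlikely here. E18 hippocampus precedes most astrocyte production, the meninges are removed, serum-free medium favours neurons, and cytosine arabinoside suppresses dividing cells. A rough glial contribution of 10% would still give 1.9-fold.

I also wonder about deaths during three days of B27 deprivation, which could leave different populations in the two groups. However, dead cells largely detach, and normalising to total AKT corrects for fewer survivors. Unless unequal survival made glia a major part of the vehicle lysate, it should shift the ratio only modestly, and the residual B27 is the same in both groups.

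I therefore expect the phospho-to-total AKT ratio in plasmalogen-treated lysates to be about twice that of vehicle, perhaps slightly less, when compared within each preparation and measured in the blot's linear range.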